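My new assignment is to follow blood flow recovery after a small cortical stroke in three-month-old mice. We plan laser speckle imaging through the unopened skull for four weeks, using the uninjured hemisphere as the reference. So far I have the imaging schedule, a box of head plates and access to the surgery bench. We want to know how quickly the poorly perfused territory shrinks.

Window defects look black on a flow map, so I could mistake one for ischemia. Ordinary superglue or dental methacrylate tends to leave such patches permanently as it sets. I want NOA61 optical adhesive, which lets me fix flaws until I switch on the UV.

I'll glue the plate to dry, clean bone and wait ten minutes. Next come a small central drop, bubble removal and a 10 mm coverslip, 0.15 mm thick. After topping up from the sides, I'll chase out every bubble under the microscope. With the eyes shielded, I'll cure for two to five minutes at 310–330 nm, having tested a spare drop, then cap before cementing.

I'll leave the bone untreated. Urea/detergent clearing usually fades within weeks, right during recovery, and EDTA offers no measurable gain in visible vessels.

Other labs' experience is mixed, so I must check sham animals weekly. I'll also map 1/K² (K is local standard deviation over mean intensity) before each stroke, masking existing artifacts and their mirrored reference pixels.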